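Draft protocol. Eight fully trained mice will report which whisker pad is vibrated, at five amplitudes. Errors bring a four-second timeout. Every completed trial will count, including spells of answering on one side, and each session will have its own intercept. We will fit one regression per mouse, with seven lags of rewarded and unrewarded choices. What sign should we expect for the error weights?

Comments. This fit takes a bulk measurement of a mixture, and a response confined to one fraction gets lost among the others. Biochemists meet this when the kinase Akt alters the few protein complexes that it binds, yet a sample of all the complexes looks unchanged.

Your responsive fraction is errors made while attending. The remainder is worse than inert, since one-sided spells generate many errors followed by the same answer, and session intercepts cannot track such abrupt changes. Expect a push towards positive weights, possibly enough to report repetition in mice that switch when engaged. Make separation by state the primary analysis.

1. Inspect the pooled fit for positive error weights that stay level across lags, and plot whether repetition increases with consecutive errors. Both suggest contamination.
2. Fit latent-state choice models (GLM-HMMs) with stimulus and bias inputs, choosing among one to four states on held-out sessions.
3. Label trials whose state probability exceeds 0.8, and refit engaged and disengaged trials apart.
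4. Run simulated state-switching mice without history effects through everything, since removing repetitive runs can itself manufacture switching.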